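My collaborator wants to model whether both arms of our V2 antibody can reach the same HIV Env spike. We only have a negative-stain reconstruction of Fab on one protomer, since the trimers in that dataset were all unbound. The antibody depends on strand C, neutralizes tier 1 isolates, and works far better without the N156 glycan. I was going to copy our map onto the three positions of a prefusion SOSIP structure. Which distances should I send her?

Those distances depend on which trimer you use, and the closed one is doubtful. Better neutralization without the apex-stabilizing N156 glycan suggests binding to occluded-open Env. There the protomers remain joined but rotate outward, moving every bound Fab. Seeing only protomer complexes needn't mean that the spike falls apart.

Place your reconstruction on both conformations. If it collides with neighbors only when closed, get an experimental complex before measuring.

For that, express an N156Q trimer that retains N160 and your stabilizing design, since this can bring previously undetectable complexes into view. N156 changes sometimes impair PGT145 binding and increase non-native particles, so assay binding before choosing that resin. A 2G12 column is an alternative if your Env binds it. After size exclusion, establish by EM that you have intact trimers, then incubate overnight with excess Fab, fix and stain. Also image the unliganded mutant and the parent with Fab.

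If your original reconstruction fits at the same site and angle, send the distances between the Fabs' hinge-facing ends, marked as approximate. This rescue is only lightly tested and may require a different Env background.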